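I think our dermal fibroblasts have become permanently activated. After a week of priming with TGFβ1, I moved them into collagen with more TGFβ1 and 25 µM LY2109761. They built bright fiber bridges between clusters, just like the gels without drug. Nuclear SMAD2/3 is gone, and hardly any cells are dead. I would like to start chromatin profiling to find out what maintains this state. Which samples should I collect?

The 25 µM dose needs attention before you collect anything. LY2109761 can suppress remodeling near 2 µM yet provoke it through MEK–ERK at about ten times that concentration. SMAD stays off and cells survive at both doses, so your checks cannot tell permanent activation from stimulation by the drug.

Repeat the gels at 0.25, 0.74, 2.2, 6.7 and 25 µM, adding drug 90 minutes before TGFβ1. Run each dose without TGFβ1 too, and include vehicle and TGFβ1-only gels. Keep DMSO equal and at or below 0.2%.

At 72 hours, compute inhibition as (T − D)/(T − C), using bridge intensity with TGFβ1 (T), TGFβ1 plus drug (D) and vehicle (C). Look at every dose individually, and measure phospho-ERK over total ERK alongside SMAD and cell death.

If bridges disappear at low micromolar doses, return at 25 µM and also form with that dose alone, the drug explains your observation. The dose boundaries rest on limited evidence, so trust your own curve. Consider chromatin profiling if bridges persist at doses that silence SMAD without stimulating ERK or remodeling.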